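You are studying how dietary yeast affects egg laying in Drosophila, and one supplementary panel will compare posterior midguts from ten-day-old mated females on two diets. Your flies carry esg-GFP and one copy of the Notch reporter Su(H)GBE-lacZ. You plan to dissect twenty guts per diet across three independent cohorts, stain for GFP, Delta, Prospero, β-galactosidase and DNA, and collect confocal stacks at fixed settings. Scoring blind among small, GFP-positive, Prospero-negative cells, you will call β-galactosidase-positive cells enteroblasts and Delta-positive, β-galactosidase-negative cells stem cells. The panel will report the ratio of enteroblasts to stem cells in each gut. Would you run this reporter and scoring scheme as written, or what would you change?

The slowest process in this readout is the loss of β-galactosidase, which can persist for a day or more after Notch signalling stops. Signal will therefore carry into young enterocytes, and richer food could increase their number. However, these cells enlarge, become polyploid and lose esg expression, so restricting the count to small, GFP-positive cells removes most of them. Persistence would be more troublesome for a measurement of current Notch activity, but here it marks cell identity, which also lasts for days.

At the other end, a newborn enteroblast needs some hours to accumulate detectable reporter. That delay is modest relative to its lifetime, and antibody detection of a stable enzyme makes one copy sufficient. Delta staining is punctate and varies between stem cells, so a few progenitors will be negative for both markers. Leaving these unassigned is reasonable for a ratio of marker-defined populations. Cells carrying both signals fall consistently into the enteroblast class, as expected for daughters retaining inherited Delta, while Prospero removes cells committed to the endocrine lineage.

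Yeast also changes gut size and cell density, but a ratio within each gut cancels the area sampled. With roughly a hundred cells in each class, counting error is about 14% per gut, falling to around 3% across twenty guts. Variation between flies and cohorts is likely to be larger, and three independent cohorts address it adequately for a supplementary comparison. Age, sex, mating status and region are matched, while fixed imaging settings and blind scoring limit drift in the positive calls.

The reporter and scoring scheme should be run as written. There is good reason to be confident that they will give a sound comparison of the enteroblast to stem cell ratio between the two diets.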